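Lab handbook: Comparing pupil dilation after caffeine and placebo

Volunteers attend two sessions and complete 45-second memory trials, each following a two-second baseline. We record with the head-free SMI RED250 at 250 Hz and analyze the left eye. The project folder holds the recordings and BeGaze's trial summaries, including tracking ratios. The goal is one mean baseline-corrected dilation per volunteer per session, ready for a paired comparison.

Establish how much real signal each trial holds before averaging. The tracking ratio does not penalize blinks, and SMI apparently lets a blink run indefinitely. A trial listed at 98% can thus have over a third of its left-eye trace missing, and interpolation would carry that gap into the mean as though it were measured.

1. Use the ratio only to discard obvious failures, because no cutoff ensures adequate coverage.

2. Export raw timestamps, diameters and event labels for both eyes. Base decisions on the left, since the eyes can lose signal separately.

3. Count samples with a positive diameter and no blink label. Divide by 250 for measured seconds, then by 45 for coverage. Do this before interpolation or smoothing, which disguise gaps.

4. Reject trials containing a blink longer than 5,000 ms. Real blinks take a few hundred milliseconds, so this still tolerates brief eye rubbing. Examine coverage as well, because many small gaps can empty a trace.

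5. Require each baseline to have at least 200 valid samples and no blink beyond 500 ms. A faulty baseline shifts every corrected value.

6. Cut 100 ms before and after each blink, where the eyelid distorts readings. Finish cleaning and recount to get usable seconds.

7. Plot coverage against the ratio. Where they diverge, view both eyes' traces with blink labels overlaid. Brief gaps in both eyes indicate blinking, while long or one-eyed gaps suggest lost tracking. Adjust thresholds to your blink and coverage distributions, since the supporting evidence is narrow.

8. Record exclusions by rule and session, along with median and minimum measured and usable seconds in retained trials. Losses can be substantial, and readers need to know what supports each mean.

9. Subtract each retained trial's baseline, average within volunteer and session, and run the paired comparison.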